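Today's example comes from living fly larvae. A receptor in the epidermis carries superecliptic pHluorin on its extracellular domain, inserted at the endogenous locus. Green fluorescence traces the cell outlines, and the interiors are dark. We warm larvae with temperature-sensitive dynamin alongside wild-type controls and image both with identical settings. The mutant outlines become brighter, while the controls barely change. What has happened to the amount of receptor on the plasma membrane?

Most of you would measure the outlines and conclude that surface receptor has increased. Let us check whether anything forbids that.

Brightness misleads when much of the light comes from inside the cell. That can happen when an animal continuously secretes a GFP nanobody, which follows its receptor into endosomes and accumulates there. Stopping uptake then cuts off the supply to the brightest pool, and the cell can grow dimmer with more receptor on its surface.

Now look at our label. It is pHluorin, which is nearly dark in acidic compartments, and our cells accordingly have dark interiors. There is no substantial fluorescent internal pool to lose, so your first instinct is right.

Go ahead and draw a mask along the cell borders, subtract background, and divide the intensity after warming by the intensity before. Average within each larva, then compare mutants with the warmed controls, which account for temperature effects on the fluorophore. The extra brightness reports more receptor at the surface, just as we expect when delivery continues and removal stops.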